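Dear student,

A sandwich immunoassay for the protein C1r is meant to report how much serum contains. Yet small antibodies that grip purified C1r can miss it there, probably because partner proteins cover it. Removing calcium breaks up the partnership and restores detection.

Similarly, an antibody that finds malaria parasites in fresh mosquito guts can find none after paraformaldehyde fixation, which probably alters the site it recognises. In both, a good binder fails because its target is present in an unavailable form. Now to your question.

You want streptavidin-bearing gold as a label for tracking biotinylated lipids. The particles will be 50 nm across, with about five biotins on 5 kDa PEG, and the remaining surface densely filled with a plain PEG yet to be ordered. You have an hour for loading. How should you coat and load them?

Your target will have close neighbours too, and filler chains could obstruct biotin as C1r's partners seem to obstruct it. Unloaded labels would then make the lipids look scarce. You can't disperse these neighbours or omit the coat, so access must be built in.

Filler matching the tether slows association to roughly 10²–10³ M⁻¹s⁻¹, probably by burying the biotin. An hour at 20 nM then leaves most particles empty, even with a hundredfold excess. Order 3 kDa filler, and add the particles slowly to stirred streptavidin at 17, 170 and 1,700 nM. Wash, match particle concentrations, and compare initial capture rates on a biotin surface. Use the lowest concentration that approaches the plateau, which should be about 170 nM.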